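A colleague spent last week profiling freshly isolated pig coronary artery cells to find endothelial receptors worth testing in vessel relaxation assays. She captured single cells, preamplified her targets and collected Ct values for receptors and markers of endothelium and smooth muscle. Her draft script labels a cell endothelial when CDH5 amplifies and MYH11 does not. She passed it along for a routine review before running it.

Excluding every MYH11-positive cell is customary, but it treats traces as full expression and could erase the endothelium. Limited mouse evidence suggests that aortic endothelial cells can all carry weak Myh11, so she should check her pig cells against smooth muscle from the same arteries. If weak signal is widespread, she should cut midway between the two median Ct values, within a clear gap, keeping CDH5-positive cells with higher Ct or no signal. Identity then needs independent support from ADGRF5 and ADGRL4, with little LGR6 or MRGPRF, after verifying these markers in pig.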